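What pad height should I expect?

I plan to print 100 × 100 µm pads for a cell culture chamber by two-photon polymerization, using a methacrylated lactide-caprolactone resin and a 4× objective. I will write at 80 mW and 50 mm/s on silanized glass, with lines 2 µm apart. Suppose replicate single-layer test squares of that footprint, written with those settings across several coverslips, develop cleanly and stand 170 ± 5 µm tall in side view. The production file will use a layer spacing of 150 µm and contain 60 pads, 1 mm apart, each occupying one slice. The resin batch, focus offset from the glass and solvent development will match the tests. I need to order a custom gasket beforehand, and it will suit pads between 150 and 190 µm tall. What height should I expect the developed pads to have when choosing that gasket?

Your test squares are already the object you plan to make, with the same footprint, exposure, line spacing and development. A 4× objective has a low numerical aperture and a long focal region, so it is plausible for one pass to cure something 170 µm tall. The height of a single slice is set by how far that cured region extends above the glass.

The 150 µm layer spacing is the number most likely to mislead. It tells the printer how far to move between successive slices, and each of your pads has only one. There is no second exposure to stack on top, and the spacing does not trim the first to 150 µm. Moving the focus relative to the glass would change the height by burying more or less of the exposed region in the substrate, but you are keeping that offset the same.

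The measurement also seems trustworthy. An optical depth reading through transparent polymer can be distorted by refractive index, whereas a side view shows the distance from glass to top directly. Since you measured after development, shrinkage and loss of weakly cured material are already included. Overlap between lines 2 µm apart is included too, as is any dose accumulation across the full square.

Printing 60 pads should not alter that. At 1 mm apart, they are too distant for appreciable overlap of exposure or local oxygen depletion, so each should behave like an isolated test square. The agreement across several coverslips suggests that mounting and finding the glass surface are reproducible, and you have 20 µm of room on either side against a spread of about 5 µm.

Expect developed pads about 170 µm tall, with variation similar to your tests. I am quite confident that they will fall within 150 to 190 µm, so go ahead and order the gasket.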